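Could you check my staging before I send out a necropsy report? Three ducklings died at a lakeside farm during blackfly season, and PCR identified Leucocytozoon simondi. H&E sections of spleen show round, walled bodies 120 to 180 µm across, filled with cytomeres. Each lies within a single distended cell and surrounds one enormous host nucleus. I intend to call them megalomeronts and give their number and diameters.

Go ahead and report megalomeronts. The stage is doubtful when a large, walled Leucocytozoon structure shows no central body, because ordinary meronts crowded into a blood vessel can look much the same. That situation calls for smooth muscle actin staining and a search for a cellular lining, luminal erythrocytes and branches. However, the enormous host nucleus you describe is the central body, and each parasite occupies one enlarged cell. That establishes the stage, so you need no further stains. Count and measure the bodies on your existing slides.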